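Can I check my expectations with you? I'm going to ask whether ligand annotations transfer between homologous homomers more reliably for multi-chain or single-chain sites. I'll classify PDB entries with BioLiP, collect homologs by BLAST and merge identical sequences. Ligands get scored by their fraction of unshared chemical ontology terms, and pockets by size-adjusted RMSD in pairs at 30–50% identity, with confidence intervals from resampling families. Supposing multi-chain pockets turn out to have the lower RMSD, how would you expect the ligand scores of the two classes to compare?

Let's start with a ligand that a protein can bind and follow it to the score. Someone first has to crystallise the complex, and BioLiP has to retain the ligand as biologically relevant. We lose untested ligands and most buffer components, while gaining inhibitors and analogues. If multi-chain proteins were repeatedly solved with the same few compounds, they could look artificially conserved.

Next we merge identical sequences, so repeated structures of one complex stop counting as separate proteins. Uneven ligand variety survives, because a drug target may still bring dozens of compounds. Then we convert compounds to ontology terms, losing unannotated ones, including many bespoke inhibitors, and giving close analogues largely the same terms. Both effects soften the imbalance. Sparse sampling also has no fixed direction, since two homologs with one ligand each can look identical or entirely different. To create the class difference, the bias would have to run consistently across many families. A few heavily studied families would instead tend to widen our family-resampled intervals. I would expect sampling to shift the size of the gap more than its sign, which we can check by matching on distinct ligands per protein.

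Finally, we set the ligand score beside the RMSD. Geometry leaves out some chemistry, as one side-chain substitution can change specificity while barely moving the pocket. That will produce exceptions, but reversing the overall trend would require such changes to be much commoner in multi-chain sites, and we have no reason to expect that. Comparing at 30–50% identity and adjusting for size also limits the simpler explanations of lower RMSD.

So we should expect multi-chain sites to have lower ligand scores, meaning fewer unshared terms and more reliable annotation transfer. The distributions will probably overlap considerably, and the RMSD difference alone won't tell us how large the gap is.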